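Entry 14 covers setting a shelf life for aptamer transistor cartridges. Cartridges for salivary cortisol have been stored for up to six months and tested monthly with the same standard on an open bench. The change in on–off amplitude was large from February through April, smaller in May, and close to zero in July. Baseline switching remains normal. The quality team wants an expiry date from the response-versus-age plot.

Check the test temperature before fitting a decay curve, because age and season changed together. An intact aptamer can keep binding while its signal disappears or inverts with warming, apparently because it refolds differently. Neutral cortisol evidently acts through the layer's capacitance, even in dilute gels at physiological salt, so the response depends on that shape change.

Test at least three old and three fresh cartridges, with matched nonspecific DNA controls, at gel temperatures of 21, 25 and 35 °C plus the winter and summer bench temperatures. Stabilize each blank, apply ascending standards for 15 minutes each, and calculate R = amplitude − blank at that temperature. Retain the sign, and add temperatures around any zero crossing.

If old and fresh cartridges fade together and recover on cooling, temperature explains the loss. Calorimetry can confirm binding at the null. If old ones underperform at matched temperatures, aging is real. Set expiry using measurements thermostatted well away from any null, and specify that temperature for use. Few aptamers have been characterized this way, so do not borrow another's range.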